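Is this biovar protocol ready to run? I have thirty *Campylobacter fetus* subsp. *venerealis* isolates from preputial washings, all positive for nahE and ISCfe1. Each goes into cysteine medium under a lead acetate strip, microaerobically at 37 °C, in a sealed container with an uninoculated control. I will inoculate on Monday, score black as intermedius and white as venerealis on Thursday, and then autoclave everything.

Most people would ask about stray blackening from contamination, but your sealed container and blank cover that.

I would look at the single inspection followed by disposal. Until enough time has passed, a late starter is indistinguishable from something that never starts. Some weakened bacteria-bursting enzymes do almost nothing for an hour and then clear the suspension, so a short run calls them dead. Your Thursday reading is that short run, and it will move slow H₂S producers into the venerealis column.

A white strip at 72 hours doesn't establish biovar venerealis, as roughly one intermedius isolate in five still looks that way. Keep those tubes incubating until Saturday, which is day five and should recover most of them. Then run the L-cysteine transporter PCR on any still white, calling 714 bp intermedius and 310 bp venerealis. Without PCR, label them only presumptive venerealis.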